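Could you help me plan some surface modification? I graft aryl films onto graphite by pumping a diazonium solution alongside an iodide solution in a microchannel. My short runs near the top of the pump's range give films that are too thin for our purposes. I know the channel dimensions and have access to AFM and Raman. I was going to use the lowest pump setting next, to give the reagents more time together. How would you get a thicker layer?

Look for the best flow in the middle of the range before changing anything else. The reaction that makes aryl radicals also makes iodine, which traps them extremely quickly. Where trapping dominates, radical concentration is roughly production rate divided by k[I₂], with k near 10¹⁰ M⁻¹ s⁻¹. Lingering liquid accumulates iodine, so your lowest setting may deliver just a monolayer.

1. Divide channel volume by 0.2 seconds to get a trial total flow, and split it between the inlets.
2. Run that flow, a third of it and triple it for equal times. If an outer setting wins, test beyond it.
3. Measure AFM step heights at one channel position, scratching to bare graphite if necessary. Raman D/G reports bonds to graphite and cannot rank multilayer thickness.
4. Keep the winning flow and run longer. This supplies more radicals without changing the solution composition. Expect the first layer within a minute, but allow hours for around 3 nm.

The iodine explanation is partly inferred from modelling, and the optimum can shift with geometry and concentration, so trust your own comparison over the starting value.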